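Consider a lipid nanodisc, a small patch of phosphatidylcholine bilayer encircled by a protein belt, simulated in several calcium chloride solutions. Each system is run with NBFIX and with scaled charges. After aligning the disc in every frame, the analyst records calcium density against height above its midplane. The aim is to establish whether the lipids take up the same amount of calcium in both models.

Because water penetrates the headgroups, the density at height z has two contributions:

ρ(z) = ρ_contact(z) + ρ_hydrated(z).

NBFIX increases short-range calcium–oxygen repulsion, transferring ions from the first term to the second with little necessary change in z. The sum can thus stay similar while binding drops sharply.

Isolating the first term requires a different coordinate. Let dᵢ be ion i's shortest periodic distance to any lipid phosphate or ester carbonyl oxygen. Direct coordination ends at the first radial distribution minimum, about 0.325 nm, so binding per lipid is

B = ⟨Σᵢ 1[dᵢ < 0.325 nm]⟩ / L.

Here L covers both leaflets, and the average spans many binding and release events. Taking the shortest distance counts bridging ions only once.

Binding drains the solution, so B must be compared at equal bulk concentration, c = 55.5 M × ions/waters, sampled far from the disc.

Phosphatidylserine adds carboxylate oxygens to the definition of dᵢ, and NBFIX then need not give the smaller B. The evidence comes mainly from continuous bilayers, so check for rim effects by recalculating B for the central lipids.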